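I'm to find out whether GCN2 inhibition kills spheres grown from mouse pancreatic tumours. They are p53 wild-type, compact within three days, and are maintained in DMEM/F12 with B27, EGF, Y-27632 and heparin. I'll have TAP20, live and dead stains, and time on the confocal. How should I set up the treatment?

The easy choice is to dose in their usual medium, but that recipe was designed to stop cells dying, and death is my readout. Protection given to every well can hide a lethal treatment while leaving the controls looking perfect.

Here the protection is the ROCK inhibitor Y-27632, so I could wrongly call these tumours resistant. In human colon cancer spheres, it can abolish the core death that GCN2 inhibition otherwise causes within three days in rich medium. That evidence is thin and labs' results are mixed, so for mouse pancreas I have only a suspicion to test.

I'll let the spheres compact, wash them, and run vehicle and 5 µM TAP20, each with and without Y-27632, with no added starvation. Withdrawal alone must leave them healthy and similarly compact. Killing appears to need functional p53, so my positive control will be responsive, TP53 wild-type colon spheroids. If mine stay negative, I'll check that the drug blocks starvation-induced ATF4, treating death under glutamine restriction as exploratory because labs disagree about it.

At 72 hours I'll score core and rim separately, each drug arm against its own vehicle. Drug-induced death only without Y-27632 would indicate masking.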